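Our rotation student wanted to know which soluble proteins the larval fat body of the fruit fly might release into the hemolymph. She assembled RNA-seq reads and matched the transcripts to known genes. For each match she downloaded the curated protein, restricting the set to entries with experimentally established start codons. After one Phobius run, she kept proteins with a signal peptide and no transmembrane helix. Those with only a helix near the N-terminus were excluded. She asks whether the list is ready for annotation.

The list is ready, and a single Phobius run was enough. Excluding proteins with an early helix is risky when the sequences are raw TransDecoder predictions, which may begin ahead of the true start codon. The spurious leading residues can disguise a signal peptide as a transmembrane segment, and such sequences should be cut back to the methionine just upstream of the helix and tested again.

Here the assembly served only to identify the genes. The sequences that went into Phobius were curated proteins with established starts, so there is no spurious extension to remove. An N-terminal helix without a signal peptide is reasonably read as a membrane anchor, and excluding it suits a search for soluble proteins. Cutting into those sequences would only invite false positives.

She can proceed to functional annotation with the list as it stands. Her write-up should give the database release and the restriction on entries, describe the proteins as predicted to be secreted, and note that export without a signal peptide falls outside this screen.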